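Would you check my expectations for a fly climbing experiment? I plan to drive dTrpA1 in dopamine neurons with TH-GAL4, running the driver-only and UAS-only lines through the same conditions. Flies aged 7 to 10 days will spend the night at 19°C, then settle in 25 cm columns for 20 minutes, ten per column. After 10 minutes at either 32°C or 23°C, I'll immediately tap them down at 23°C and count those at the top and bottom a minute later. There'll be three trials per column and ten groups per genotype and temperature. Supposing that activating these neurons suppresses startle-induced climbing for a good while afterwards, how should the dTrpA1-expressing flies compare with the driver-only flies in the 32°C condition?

The final count depends on a chain running from temperature to neuronal firing to movement. Overnight at 19°C, and at 23°C, dTrpA1 is essentially closed. At 32°C it opens and drives the TH-GAL4 neurons. Column warming uses up some of the ten minutes, but flies follow the surrounding air temperature quickly, so several minutes of activation should remain.

Heat also reaches the rest of the fly and could alter climbing through arousal or stress. However, driver-only and UAS-only flies receive the same exposure, so that contribution appears in the controls. To hide the effect, it would have to leave them barely climbing, which is unlikely after ten minutes at a mild 32°C.

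On return to 23°C, the channel closes and the direct stimulus is lost. This would matter if suppression required continued firing, but the supposed effect lasts well beyond activation, and the first count comes only a minute later. Any recovery over three closely spaced trials would reduce the average difference without reversing it. Flies in the middle of the column escape both counts, but remain accounted for if all ten are kept in the denominator.

After 32°C, the dTrpA1-expressing flies should therefore climb less than the driver-only flies, with fewer at the top, more at the bottom and a lower performance index. UAS-only flies should resemble driver-only flies, and all three genotypes should be similar at 23°C. That pattern would support suppression caused by activating these neurons.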